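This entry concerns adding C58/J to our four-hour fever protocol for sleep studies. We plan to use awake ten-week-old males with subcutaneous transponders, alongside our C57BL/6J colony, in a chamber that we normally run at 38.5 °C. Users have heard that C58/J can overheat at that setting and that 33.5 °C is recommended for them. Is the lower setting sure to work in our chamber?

It is the right starting point, but our chamber needs its own confirmation. Ten-week-old C58/J males reach 39.5 ± 0.5 °C at 33.5 °C. At the 38.5 °C used for C57BL/6J, they can exceed 40 °C.

1. Agree a removal temperature with the veterinarian, so that nobody has to improvise while a mouse is heating up.
2. Implant transponders at least three days ahead to allow recovery. Do not choose a setting from resting readings, because C58/J rest cooler yet need less heating.
3. Monitor two or three C58/J beside C57BL/6J at 33.5 °C, scanning more often than every 20 minutes. A different chamber or humidity may shift the setting required.
4. Increase the setting only if C58/J plateau below target, and try a lower one if they overshoot. Waiting for the plateau avoids adding heat to a mouse that is still warming.
5. Follow each mouse for all four hours, since early readings can miss later drift.
6. Record air and body temperatures, because the matched strains will experience different air.

Adopt 33.5 °C for C58/J if every pilot mouse of that strain stays in range, and otherwise adjust it and repeat the check.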